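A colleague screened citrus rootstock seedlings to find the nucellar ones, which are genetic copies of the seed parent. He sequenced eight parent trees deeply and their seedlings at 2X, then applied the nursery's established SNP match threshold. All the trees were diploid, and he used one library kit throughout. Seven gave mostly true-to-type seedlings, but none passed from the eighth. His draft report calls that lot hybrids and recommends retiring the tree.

This report could condemn a tree that breeds true. Some genotypes match even their own DNA poorly in shallow sequencing, so their clones resemble hybrids despite matched ploidy, depth and kit. He should hold the lot, make one to three fresh libraries from each parent, and sequence and score them at 2X exactly like the seedlings. Downsampled reads would omit library variation. If the eighth tree's replicates score low, she needs a separate threshold, and seedlings scoring like them show no sign of foreign pollen. If her replicates agree with the others, the shared threshold is reasonable.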